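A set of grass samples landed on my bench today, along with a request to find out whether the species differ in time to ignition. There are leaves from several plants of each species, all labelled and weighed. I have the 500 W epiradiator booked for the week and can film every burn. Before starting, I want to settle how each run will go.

Most people would lay the leaves straight on the disc. Fine blades can ignite on contact there, leaving no delay to compare, and faster filming would hardly help. I will reduce the heating by resting them on wire mesh 1 cm up, where a thermocouple should read 370–400 °C before loading. I expect delays of roughly one to four seconds. Support for these settings is thin, so I will confirm that my driest leaves light well after placement and my wettest still flame, adjust the height if necessary, and then leave it fixed.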